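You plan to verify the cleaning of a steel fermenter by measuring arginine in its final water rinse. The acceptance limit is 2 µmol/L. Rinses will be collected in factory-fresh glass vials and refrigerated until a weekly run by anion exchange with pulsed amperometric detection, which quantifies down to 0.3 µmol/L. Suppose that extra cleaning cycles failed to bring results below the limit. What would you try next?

Model answer: Poor sensitivity is the obvious concern, but the limit lies well above the lowest quantifiable level.

The weaker point is that residue is identified by elution position alone. Different substances can occupy one position and be taken for the expected one, much as a six-subunit protein can pass for a four-subunit one on a sizing column. Barely retained arginine is especially exposed, so a clean fermenter could keep failing.

Test the containers before cleaning again. Unwashed glass, far from lowering results by adsorption, adds roughly 0.6 µmol/L of apparent arginine when fresh and 2.5 after a refrigerated week, enough to fail by itself. Put pure water in glass and polypropylene vials, and inject it immediately and after seven days. A peak growing only in glass would identify the source. Collect new rinses in polypropylene and judge the cleaning from those.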